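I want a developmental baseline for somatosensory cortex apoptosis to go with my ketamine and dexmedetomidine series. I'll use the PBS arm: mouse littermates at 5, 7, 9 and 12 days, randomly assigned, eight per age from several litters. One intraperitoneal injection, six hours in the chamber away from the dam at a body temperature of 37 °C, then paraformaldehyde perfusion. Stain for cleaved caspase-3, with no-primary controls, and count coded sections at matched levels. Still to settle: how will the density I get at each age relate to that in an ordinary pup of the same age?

The PBS density should approximate that of an ordinary pup at each age. The possible distortion is separation, since stress and missed feeds could add apoptosis. For that to matter, deprivation would have to become severe early enough for extra neurons to activate caspase-3 before perfusion, which itself takes hours. Prolonged or repeated separation, or chilling, would concern me, but this is one six-hour spell in previously fed, warm pups. Any addition should be small beside the developmental fall from the first week to day 12. The straightforward reading holds, so I'll use these densities as the developmental baseline, describing the handling in the methods.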